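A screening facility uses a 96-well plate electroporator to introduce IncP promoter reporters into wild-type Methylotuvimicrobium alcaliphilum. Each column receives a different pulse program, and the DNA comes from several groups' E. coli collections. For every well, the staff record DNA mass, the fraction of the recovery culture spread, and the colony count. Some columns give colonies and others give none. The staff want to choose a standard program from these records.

Write a well's expected count as N = m × f × U × S × R. Here m is micrograms of DNA, f is the fraction plated, U is viable cells receiving plasmid per microgram, S is the chance that the DNA persists, and R is the chance that it establishes. With recovery held constant, efficiency is E = N / (m × f) = U × S × R.

The program mainly changes U, so efficiencies rank programs only when S × R is equal across wells and above zero. In this species, DNA from Dcm⁻ or Dam⁻ Dcm⁻ hosts can bring that product near zero, possibly through cutting at unmethylated sites. An excellent program would then look useless.

It follows that the staff should prepare one known replicating vector in Dam⁺ Dcm⁺ DH10B, use it across all programs, and compare E over about three plates. The reporters should come from that host too. Since evidence is sparse, paired wells differing only in DNA source provide a sensible check.

The native plasmid may separately lower R for IncP vectors. Conjugation also depends on R, so persistently low yields justify trying a cured recipient.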